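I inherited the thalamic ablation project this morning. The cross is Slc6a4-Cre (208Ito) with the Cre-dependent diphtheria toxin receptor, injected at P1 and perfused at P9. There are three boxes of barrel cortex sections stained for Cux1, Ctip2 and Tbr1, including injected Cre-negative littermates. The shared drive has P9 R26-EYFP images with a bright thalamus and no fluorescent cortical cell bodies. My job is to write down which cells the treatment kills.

Those images cannot tell me who was vulnerable at P1. Recombination lasts, but visible EYFP may not, and killing takes little receptor. This driver weakly marks layer 6 around birth, so I could be missing roughly half of it.

I will map P1 reporters first, including cortex and raphe, and list even dim populations. Then I need death and microglial stains every day through P9, since a surge five or six days after injection could already be over. Those expectations rest on sparse evidence from P0 dosing, so I will count every layer against the littermates myself.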